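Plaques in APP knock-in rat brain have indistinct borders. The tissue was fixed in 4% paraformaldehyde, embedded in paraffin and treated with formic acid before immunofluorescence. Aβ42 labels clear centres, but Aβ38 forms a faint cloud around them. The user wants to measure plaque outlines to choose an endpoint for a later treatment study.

Compare fixatives before measuring those outlines. In knock-in mice, paraformaldehyde followed by formic acid can blur plaques and smear Aβ38, whereas Bouin's or Davidson's fluid gives solid plaques. That evidence is qualitative and does not cover rats, so run a pilot. Perfuse a few animals with saline, then fix one hemisphere in Bouin's for one day and the other in paraformaldehyde. Give both sets of dewaxed sections four minutes in 98% formic acid, double-label Aβ38 and Aβ42, and image identically. If Bouin's sharpens the borders, adopt it and treat the cloud as a preparation effect.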